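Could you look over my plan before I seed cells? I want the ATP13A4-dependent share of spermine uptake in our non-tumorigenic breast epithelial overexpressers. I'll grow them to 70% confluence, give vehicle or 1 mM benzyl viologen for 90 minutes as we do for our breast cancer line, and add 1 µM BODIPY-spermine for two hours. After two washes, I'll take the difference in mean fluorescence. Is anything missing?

You are defining a protein's contribution by what a drug removes, and the evidence for that drug comes from different cells. This is fragile whenever cargo passes through several stages. A compound that closes one cell's way in may leave another's open, without ever touching the protein at the end.

ATP13A4 is thought to be that last stage, moving endocytosed polyamine into the cytosol, and benzyl viologen may interfere earlier. The explanation is tentative, but the outcome in your cells is known: expect treated wells to look like vehicle. Your difference would be close to zero, even though overexpression raises spermine uptake roughly 60-fold.

So although benzyl viologen inhibits native uptake in the cancer line, it won't serve for your overexpressers. Replace it with MGBG, methylglyoxal bis(guanylhydrazone), which competes with polyamines for uptake. Give 10 µM for 30 minutes, then label as planned. Check viability, as these cells are unusually sensitive to it.

MGBG may not block completely, so seed parental cells and the catalytically dead D486N mutant too, each with and without drug. After background subtraction, take wild-type vehicle minus mutant vehicle as the ATP13A4-dependent signal, and report how much of that MGBG removes.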